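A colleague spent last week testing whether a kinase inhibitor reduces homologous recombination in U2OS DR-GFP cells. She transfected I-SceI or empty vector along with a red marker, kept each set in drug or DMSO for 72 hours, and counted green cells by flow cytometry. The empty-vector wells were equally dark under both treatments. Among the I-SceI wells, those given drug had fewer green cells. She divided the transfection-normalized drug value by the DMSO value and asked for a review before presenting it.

Her calculation is appropriate. This ratio misleads when a compound turns an integrated reporter green without any nuclease, because the extra signal can conceal lost repair. That would call for a new measurement with pre-cut, non-replicating plasmids. Her empty-vector wells, however, received the same drug for the same time in the same line, and they stayed as dark as with DMSO. The compound is adding no background here. She should present the ratio as planned, with its variation across replicates, and describe it as reduced recombination at the reporter.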